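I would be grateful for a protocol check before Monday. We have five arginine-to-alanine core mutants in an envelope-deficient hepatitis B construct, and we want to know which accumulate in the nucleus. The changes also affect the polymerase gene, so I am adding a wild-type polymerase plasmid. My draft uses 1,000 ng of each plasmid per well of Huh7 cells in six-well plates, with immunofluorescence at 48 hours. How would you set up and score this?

Run as drafted, this experiment could label a nuclear mutant as cytoplasmic. Generous polymerase seems a safe way to complement every cell, but it tends to hold core outside the nucleus. Subtle phenotypes are probably the easiest to lose.

1. Cut the polymerase first. Keep its mass below one-fifth of the core plasmid mass. For total DNA T and polymerase-to-core ratio r, polymerase mass is T × r/(1 + r), which puts your ceiling at 333 ng out of 2,000 ng. Begin with 250 ng polymerase and 1,750 ng core construct for wild type and all five mutants.

2. Test that dose. The limit reflects experience with one construct in Huh7 cells and has no published dose-response curve behind it. A stronger promoter may need less DNA. Take a mutant that accumulates in nuclei, fix it at 1,750 ng, and add 0, 60, 125 or 250 ng polymerase, topping up with empty vector. Favor the low end if nuclear staining declines with dose.

3. Establish your wild-type baseline over a few doses and times. It can be substantially nuclear at 24 to 48 hours or at low expression. Then use one dose, time and antibody for all comparisons, and check by Western blot that the mutants express comparably.

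4. Run the panel alone, with low polymerase and, if you have one, with a core-deficient helper. Expect the most nuclear signal without a helper. A helper that makes large envelope protein may add further cytoplasmic retention.

5. Code the samples and score about 500 core-positive cells in each as mainly nuclear, mainly cytoplasmic or mixed. Do three independent experiments.

6. Confirm shifts by fractionation and blotting, allowing that this may be less sensitive than microscopy.

Believe the shifts that point the same way across conditions, even when their percentages differ. Describe a mutant as cytoplasmic only if it remains so with the polymerase plasmid left out.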